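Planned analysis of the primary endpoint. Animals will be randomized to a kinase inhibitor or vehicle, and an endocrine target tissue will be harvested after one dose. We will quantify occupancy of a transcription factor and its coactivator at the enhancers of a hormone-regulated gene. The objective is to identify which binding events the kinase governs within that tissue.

Attribution will require more than a difference from vehicle, since the drug could elevate the pathway's own hormone and thereby mimic hormone treatment. Evidence for such elevations is inconsistent, so we will look for one here, profiling stimulatory and suppressive hormones across 0.5 to 24 hours, harvest included.

A second inhibitor from another chemical class must show target engagement with the upstream hormone unchanged. Binding reproduced by both compounds will count as likely on-target. Binding seen only with a hormone-elevating compound and separately timed hormone injection will count as likely indirect, pending hormone blockade.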